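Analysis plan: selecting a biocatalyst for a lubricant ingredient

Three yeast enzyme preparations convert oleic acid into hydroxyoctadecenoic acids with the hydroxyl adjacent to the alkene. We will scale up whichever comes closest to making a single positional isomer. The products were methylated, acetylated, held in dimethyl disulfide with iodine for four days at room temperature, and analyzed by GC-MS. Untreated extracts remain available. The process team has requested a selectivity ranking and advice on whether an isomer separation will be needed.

Selectivity will not be calculated by counting sulfur-containing peaks. A single allylic acetate gives mainly two isomeric mono(methylthio) alkenes, so even a perfectly selective enzyme would appear to make a mixture.

1. We will search first for these substitution products at mass 342, 12 below the acetate. They should account for roughly three fifths of the material. Tris(methylthio) compounds, at 436, should contribute only about one quarter despite the long reaction.

2. For every candidate allylic unit, we will calculate the two flanking masses and add 86 to each. A C10–C12 unit has flanks of 171 and 85, predicting m/z 257 and 171. Such a pair will count as evidence for one unit.

3. We will follow those ions across each peak and record unresolved peaks as mixtures. Small, earlier peaks with the same spectra will be provisionally assigned as cis derivatives.

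4. We will corroborate each unit using tris fragments at 60 plus each flank, here 231 and 145, grouping stereoisomers together.

5. We will verify thioethers in CDCl3 by proton signals near 1.97, 2.99, 5.17 and 5.40 ppm, the last two sharing a 15 Hz coupling.

6. Untreated extract will be hydrogenated over Adams' catalyst ahead of any hydrolysis, then acetylated and methylated. Alpha-cleavage ions will place the oxygen at one end of each unit, assigning the double bond to its other two carbons.

7. Preparations will be ranked by the share of their leading oxygen position in the hydrogenated samples, read alongside the assigned units. Separation will be recommended only if these show multiple original isomers.

Any follow-up on free alcohols will use a one-day reaction, which mainly gives the normal bis(methylthio) adduct. We will omit acetonitrile/HCl hydrolysis, since it destroys that adduct and leaves predominantly thioethers.

The anticipated yields have little quantitative support. We will process a pure allylic standard to check them, repeating it if time, temperature or iodine loading changes.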